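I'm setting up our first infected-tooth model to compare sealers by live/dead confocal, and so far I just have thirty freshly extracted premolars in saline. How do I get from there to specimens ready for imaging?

I'd make standardized root segments, centrifuge Enterococcus faecalis into the tubules, apply the sealers and fracture just before staining. Allow about five weeks, and pilot four teeth first to confirm invasion.

1. Scrape off soft tissue, select uncracked single-canal roots and keep them wet at 4 °C.
2. Cut a 4 mm segment below the cementoenamel junction, enlarge the canal to 1.5 mm under saline, then groove and split it lengthwise. Grind off the cementum so liquid can pass through.
3. Sonicate in 17% EDTA for about 4 minutes, or less if the pilot shows open tubules, and wash thoroughly in ultrapure water. Avoid NaOCl throughout preparation because, especially with EDTA, it can make the dentin itself stain red near the canal, mimicking killing by the sealer.
4. Autoclave in water at 121 °C for 20 minutes and check sterility in BHI for 48 hours.
5. Seal each half, canal side up, into a centrifuge filter insert with composite. Spin 500 µL of culture at about 10^7 CFU/mL through at 1,400, 2,000, 3,600 and 5,000 g, twice each for 5 minutes, using fresh suspension each time.
6. Incubate in BHI at 37 °C for three weeks, changing broth every two days and checking purity weekly.
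7. Rinse, blot and coat the canal wall with sealer. Hold for seven days at 37 °C and 100% humidity, since calcium silicates need moisture to set.
8. Remove the sealer and fracture through the canal to expose a fresh face, as sawing smears it. Stain with SYTO 9 and propidium iodide for 15 minutes in the dark, then rinse.
9. Image wet, face down on a coverslip, at 20x with sequential channels and fixed settings. Take four stacks per specimen from the canal wall outward.

The remaining teeth cover three sealers and an untreated group at about ten halves each, plus killed controls and sterile dentin with each sealer for background. Put sister halves in different groups and average the stacks within each specimen.

Without a suitable centrifuge, three to four weeks of static infection works, though invasion is patchier.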